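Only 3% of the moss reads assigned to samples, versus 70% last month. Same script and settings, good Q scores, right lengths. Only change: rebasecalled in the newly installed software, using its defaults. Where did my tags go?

They were most likely trimmed off during rebasecalling. Dorado trims adapters and primers it detects by default, and also barcodes when it is classifying them, which can remove the sequence your script searches for. Losing a few dozen bases would barely show in lengths or Q scores.

Compare the ends of about twenty reads with the same read IDs in the old basecalls, or with last month's reads if that is all you have. If the new ones start at or inside the primer, with the tag missing or clipped, you have your answer. The log or BAM header should also show the settings used.

Rebasecall from the original POD5 files with trimming disabled. In standalone Dorado, add --no-trim and leave out the kit name option, while in MinKNOW you should turn barcode trimming off. Try one file first and check that assignment returns to about 70%. The raw signal is untouched, so you don't need to resequence.

If the tags are still there, check whether your script expects them at a fixed distance from the read end, because adapter removal shifts them, and widen the search window. Also make sure it is reading all the output, including any unclassified folder. Failing that, go back to the previous version and model. Avoid loosening the mismatch limit, which can put reads in the wrong samples, and consensus calling won't always outvote them.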